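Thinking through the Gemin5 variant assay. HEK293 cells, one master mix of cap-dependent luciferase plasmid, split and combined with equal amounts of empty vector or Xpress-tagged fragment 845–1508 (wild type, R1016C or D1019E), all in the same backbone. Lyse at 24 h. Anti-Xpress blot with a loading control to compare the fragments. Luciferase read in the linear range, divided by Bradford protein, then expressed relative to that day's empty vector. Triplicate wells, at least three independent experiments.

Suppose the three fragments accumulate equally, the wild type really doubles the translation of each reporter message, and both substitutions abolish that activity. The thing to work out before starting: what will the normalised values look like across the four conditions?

Picture one of your cells taking up the DNA complexes. It usually receives both plasmids together, begins expressing them within hours, and makes luciferase alongside the fragment until lysis. The earliest luciferase is made before much fragment has accumulated, which could dilute the effect. However, most reporter is made later, and firefly luciferase turns over within hours, so the 24-hour reading should largely reflect cells already responding.

Those cells could contain different amounts of reporter mRNA, which Bradford cannot correct. To hide or mimic your effect, though, the difference would need to approach twofold and consistently follow one construct. With one master mix, equal DNA, a shared backbone and equally accumulating fragments, scatter is much likelier than such a bias. Reporter RT-qPCR would support a later mechanistic claim, but this concern doesn't alter the prediction.

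If the fragment also stimulates general translation, total protein could rise and shrink the ratio. That pool includes pre-existing protein and untransfected cells, so it should move much less than luciferase.

You should see empty vector at 1 by definition, wild type at about 2 or slightly below, and both R1016C and D1019E at about 1, with similar Xpress bands for all three fragments.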